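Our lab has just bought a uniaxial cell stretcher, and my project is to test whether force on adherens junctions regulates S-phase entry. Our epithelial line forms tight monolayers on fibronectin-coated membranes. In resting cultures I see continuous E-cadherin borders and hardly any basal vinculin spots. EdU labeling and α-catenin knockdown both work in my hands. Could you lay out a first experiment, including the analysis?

Build inhibition of focal adhesion kinase (FAK) into the very first run. The membrane pulls on cells through their matrix contacts, and it can activate FAK despite your sparse vinculin spots. FAK encourages proliferation, so a plain stretch comparison may show nothing even when junctions are inhibiting growth.

1. Assign paired static and stretched chambers to four groups: vehicle, FAK inhibitor, inhibitor with control knockdown, and inhibitor with α-catenin knockdown. The knockdowns need the drug because the response must be visible before you can remove it.
2. Culture at confluence for about 40 hours in normal-calcium medium.
3. Give PF-573228 two hours ahead of stretch and maintain it until fixation, including in the static partners. Begin at 10 µM, then find the lowest dose that stops stretch-induced FAK phosphorylation while cells stay attached and cycling.
4. Apply 20% uniaxial stretch for six hours, add 10 µM EdU, and hold for two more.
5. Image FAK phospho-Tyr925 at the basal plane of parallel chambers. Look for a rise with stretch that the drug prevents. If neither FAK nor EdU responds, verify that strain reaches the cells.
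6. Calculate R = stretched EdU-positive fraction / matched static fraction for every group in every run. Compare log R over four or more independent runs.

A masked junctional effect gives R near one in vehicle, below one with inhibitor alone or with control knockdown, and near one with inhibitor plus α-catenin knockdown.

For corroboration, activate RhoA without stretch and confirm that vinculin gathers at junctions rather than matrix adhesions. The inhibition should vanish in isolated cells or at about 40 µM calcium, although it may survive partial α-catenin knockdown. Limit blebbistatin controls to about eight hours, since a full day can fragment nuclei.

The evidence is narrow and labs disagree, with junctional load promoting growth in some epithelia. Establish the direction in your line and confirm it by blocking FAK a second way.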